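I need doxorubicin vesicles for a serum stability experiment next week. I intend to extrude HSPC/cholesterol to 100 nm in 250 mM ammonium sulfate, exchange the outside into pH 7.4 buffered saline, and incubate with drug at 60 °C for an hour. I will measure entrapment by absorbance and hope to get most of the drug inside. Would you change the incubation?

Keep the hour at 60 °C in your neutral buffer. Heat reduces doxorubicin entrapment in Span/cholesterol niosomes containing a co-surfactant, which are better loaded at room temperature in pH 9 Tris. Your membrane is made of HSPC, a rigid phospholipid. Such liposomes admit doxorubicin and load efficiently above their transition temperature, which for HSPC lies in the low to mid 50s Celsius. An hour on the bench would leave them underloaded.

After removing the external ammonium sulfate, warm the liposomes to 60 °C, add the drug and mix occasionally during the incubation. Cool the suspension and reserve a portion for total drug. Pass the rest through a gel filtration column to remove free doxorubicin. Dissolve both the reserved portion and the liposome fraction in the same solvent, and read them against matched standards. After correcting for dilution, percent entrapment is 100 times liposomal drug divided by total drug.

Go ahead with heated loading, and take the purified liposomes into your serum experiment.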